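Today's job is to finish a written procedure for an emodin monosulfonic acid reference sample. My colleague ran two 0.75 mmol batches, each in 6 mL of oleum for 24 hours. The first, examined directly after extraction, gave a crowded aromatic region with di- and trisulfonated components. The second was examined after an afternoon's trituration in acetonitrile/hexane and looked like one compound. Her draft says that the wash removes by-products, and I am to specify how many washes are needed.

I doubt that the by-products were washed away. Out of oleum, polysulfonated emodin reverts to a single monosulfonic acid, and about three hours in that solvent pair at room temperature clears the disulfonated forms as well as the trisulfonated one. Her afternoon was reaction time. If I prescribe several quick rinses, people will cut the conversion short and may pour future product into the waste.

My instruction will therefore be to stir the complete, still acidic residue and discard nothing. To verify it, I will follow one batch by NMR at zero, one and three hours, accounting for each liquid phase and any solid. For each species, moles = standard moles × (I/n)/(I_std/n_std), with I the integral and n its proton count. Conversion will raise the total amount of mono compound, which washing cannot do. Any increase in emodin would mean overshooting.

The procedure will call for chromatography only after the polysulfonated peaks disappear. I will describe hydrolysis as the presumed mechanism, since the individual roles of water, acid and solvent remain untested.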